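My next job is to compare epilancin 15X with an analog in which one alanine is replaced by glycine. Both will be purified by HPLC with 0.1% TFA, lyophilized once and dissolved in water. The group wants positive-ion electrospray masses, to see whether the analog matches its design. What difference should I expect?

These are charged molecules dried from an acidic eluent, so they will keep counterions, and counterions can influence how a sample performs. Trifluoroacetate makes epilancin 15X look much less potent, by an unknown mechanism. Before an MIC assay I would lyophilize at least three times from 2 mM HCl.

But that error needs an activity measurement, and I've only been asked for masses. These samples may well be poorer inhibitors than their chloride salts, yet their covalent structures are the same in either form.

I'll use the water stocks as planned, dilute them into the usual spray solvent, and deconvolute the charge states. Glycine is one methylene group smaller than alanine, so I expect the analog to be 14.02 Da lighter.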